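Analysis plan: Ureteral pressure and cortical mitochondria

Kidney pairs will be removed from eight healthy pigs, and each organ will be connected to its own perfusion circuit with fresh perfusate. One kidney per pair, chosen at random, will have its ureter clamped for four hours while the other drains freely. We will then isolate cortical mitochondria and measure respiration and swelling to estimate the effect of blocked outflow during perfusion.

The freely draining kidney will serve as the control. That choice would be doubtful after prolonged obstruction in a living animal, where the opposite kidney assumes extra filtration and receives circulating injury signals. Both organs can then deteriorate, and sham-operated animals are needed to reveal the shared change. Here, clamping begins after the organs are on separate circuits. Neither can pass workload or signals to the other, so no additional animals are required.

For each endpoint, we will subtract the draining value from the clamped value within each pig. We will report the mean difference, its 95% confidence interval and a paired t test. Technical replicates will be averaged first, making the pig the unit of analysis.

Both preparations from a pair will be assayed together at equal protein concentration. ADP-stimulated respiration on succinate plus rotenone is the primary endpoint. Pyruvate plus malate respiration, initial absorbance at 520 nm and the fractional calcium response are secondary. Conclusions will apply to four hours of obstruction in perfused kidneys.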